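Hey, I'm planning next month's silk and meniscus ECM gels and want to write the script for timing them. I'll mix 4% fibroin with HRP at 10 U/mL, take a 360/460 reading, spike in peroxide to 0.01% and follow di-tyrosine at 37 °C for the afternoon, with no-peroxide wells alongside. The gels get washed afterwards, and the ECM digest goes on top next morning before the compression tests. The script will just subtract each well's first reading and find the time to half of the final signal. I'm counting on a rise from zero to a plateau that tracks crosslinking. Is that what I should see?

What connects crosslinking to your reading? HRP uses peroxide to make tyrosine radicals, these pair into di-tyrosine, and the product fluoresces. Fibroin has plenty of tyrosine, and your concentrations are ordinary for these gels.

Will 360/460 see the product? Di-tyrosine is excited best near 320 nm and emits near 410 nm, so you are off both peaks. But the bands are broad, and typical plate reader filters are wide. With 4% fibroin I expect enough signal. Being off peak mainly costs sensitivity, which should not shift a half-time.

Could something else dominate the fluorescence? Meniscus digest would concern me, because collagen-rich material has its own blue emission and could interfere with the reaction. But it arrives the next morning, after the readings and the wash. It cannot affect this curve. Fibroin has some background too, but you measure that before adding peroxide. The no-peroxide wells will show any drift from warming or evaporation.

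Could the peroxide kill the enzyme? At 0.01% it is about 3 mM, within the usual working range for this much HRP. The plateau may reflect peroxide running out, but it still marks the end of crosslink formation. What about silk turning cloudy as beta sheets form? In these gels that generally takes days, so I expect little effect in one afternoon.

Does the half-time mean what you want? It measures the progress of di-tyrosine formation. It need not equal the gel point, but it is a reasonable way to time the reaction.

So yes, I am fairly confident that you will see a rise from about zero after subtraction to a plateau that tracks crosslinking. Go ahead with the experiment and the script as planned.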